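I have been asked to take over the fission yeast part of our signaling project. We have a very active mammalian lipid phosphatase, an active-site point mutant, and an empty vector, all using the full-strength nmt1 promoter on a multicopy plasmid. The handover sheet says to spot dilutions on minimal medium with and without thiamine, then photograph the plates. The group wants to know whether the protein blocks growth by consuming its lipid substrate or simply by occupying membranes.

Full-strength nmt1 still gives appreciable expression in thiamine, and here it is on a multicopy plasmid. Since each phosphatase molecule turns over many lipids, my supposedly off plate may already contain an inhibitory dose. Without thiamine, even a feeble mutant might accumulate enough to stop growth. Two blank rows there would tempt me to blame membrane binding, while the real evidence sat on the thiamine plate. I need to read these as two doses.

1. I will use several fresh transformants per construct and maintain them in selective medium with thiamine, to limit selection for suppressors. I will record whether wild-type colonies are few or tiny.
2. I will wash the cells, adjust them to an OD600 of 1.0, and prepare fivefold dilutions. Those readings and agreement among transformants will be my evidence for equal input.
3. I will place 4 µL spots of all three strains on both selective media and allow three to five days at 30°C, remembering that nmt1 induces slowly.
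4. I will examine thiamine first, always measuring against the vector on the same plate. Losing k spots means about a 5^k-fold defect.

If the mutant grows on thiamine and wild type struggles, that favors lipid turnover, even if neither survives induction. If both look healthy, I move to the thiamine-free plate. Should both fail there, I have no answer yet and need an intermediate dose, perhaps from an attenuated nmt1 promoter. Should both fail even with thiamine, I need fewer copies or a weaker promoter.

I am borrowing this expectation from a few glycosyltransferases in budding yeast, where the explanation was inferred, so it may not carry over. I will blot for the mutant soon after induction begins and add a second catalytic substitution. If that restores induced growth without lowering protein abundance, leftover activity is the likely cause. Otherwise, membrane occupation remains possible at high expression.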